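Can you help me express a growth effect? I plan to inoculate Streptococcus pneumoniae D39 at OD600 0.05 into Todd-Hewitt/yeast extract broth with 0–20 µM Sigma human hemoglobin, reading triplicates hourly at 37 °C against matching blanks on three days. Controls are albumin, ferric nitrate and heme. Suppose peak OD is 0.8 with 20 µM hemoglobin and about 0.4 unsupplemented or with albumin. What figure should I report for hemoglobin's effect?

Your comparison is 0.8 against 0.4, so the main question is whether that difference reflects bacteria and can be credited to the hemoglobin.

Hemoglobin absorbs at 600 nm, and pneumococcal peroxide can oxidise or bleach it in ways a cell-free blank won't follow. However, your matching blanks remove the starting absorbance, leaving only the change. I would roughly expect that to be hundredths of an OD unit, perhaps up to 0.1, depending on path length and whether 20 µM means heme or tetramer. It would need to add 0.4 to explain your result, and bleaching would actually make you underestimate growth. Reading a spun culture supernatant against the blank would check this easily.

A small contaminant in the commercial preparation could also feed the cells. But 20 µM tetramer is only about 1.3 mg/ml, so a minor impurity would have to double the yield of an already rich broth. Free iron and heme are the plausible candidates, and your controls address both, while albumin shows that extra protein alone doesn't do it. I see no strong reason to suspect anything else.

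I would report that 20 µM hemoglobin raised peak OD600 about twofold, from 0.4 to 0.8, a 100% increase over unsupplemented or albumin-supplemented broth. Calculate the ratio for each day and give its mean and spread, with the iron and heme results alongside. Call it an increase in peak culture density, since growth rate would have to come from the exponential slopes.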